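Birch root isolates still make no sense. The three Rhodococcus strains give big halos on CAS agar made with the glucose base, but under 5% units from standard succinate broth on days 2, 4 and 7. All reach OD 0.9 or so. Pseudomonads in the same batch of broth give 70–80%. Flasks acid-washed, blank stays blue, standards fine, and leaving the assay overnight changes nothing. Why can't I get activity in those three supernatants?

My best bet is the succinate. Siderophore production depends strongly on the carbon source, and although succinate suits many pseudomonads, a Rhodococcus that produces well on glucose can make almost none on it. This varies by strain, so it needs checking in yours. You're changing both the medium and the growth format, and the broth also turns quite alkaline as succinate is consumed. Grow them in the liquid version of your glucose base, keeping the buffer and supplements but omitting the agar and the whole dye solution.

Next most likely is that they still have enough iron, which reaching OD 0.9 doesn't rule out. Acid washing doesn't remove what comes with the salts or inoculum, and a level that starves a pseudomonad may satisfy a slower grower. Wash the inoculum, passage it twice in low-iron medium, and treat the glucose, phosphate and any casamino acid stocks with Chelex, adding magnesium and other metals afterwards.

The third possibility is that the activity depends on surface growth or stays with the cells. The halos could also be misleading, since acid from glucose can discolour poorly buffered CAS agar.

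To separate these in one run, compare succinate broth, the same salts with 0.4% glucose replacing succinate, and the liquid plate base, each with and without 50 µM ferric chloride. Measure CAS activity, OD and pH on days 2, 4 and 7, using a matching uninoculated blank for each. Activity that appears on glucose and disappears with iron confirms a medium effect. Added iron also masks siderophore in the assay, so this doesn't by itself prove repression. If glucose works, screen the collection on both substrates, plus a third where feasible, and rank each isolate by its best result, since glucose can make other strains look weak or negative.

If all the broths stay negative, grow lawns on dye-free glucose agar, freeze and thaw the agar, and assay the expressed liquid at about pH 6.8 against an uninoculated agar extract. A positive means you can harvest from plates. If that is negative too, test a dried, redissolved methanol extract of the cells for bound siderophore, and check the pH within a halo for acidification.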